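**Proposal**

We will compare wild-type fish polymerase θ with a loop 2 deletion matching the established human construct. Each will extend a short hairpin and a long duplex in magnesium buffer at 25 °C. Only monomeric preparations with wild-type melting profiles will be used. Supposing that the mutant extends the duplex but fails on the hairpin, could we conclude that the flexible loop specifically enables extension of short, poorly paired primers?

**Review**

Most readers will fear gross misfolding, but your acceptance criteria deal with that.

My concern is that both substrates test the same single alteration. When one change removes two functions, their combined effect is attributed to whichever the experimenter had in mind. Chelating calcium from Clostridioides difficile spores makes a calcium signal look essential for germination, probably because it also removes trace calcium serving as a cofactor.

Your deletion removes the flexible body together with a primer contact. Losing one contact might be tolerated on a long duplex and disastrous on a hairpin, so the proposed pattern would fit either explanation. You would assign the body a specialised role that the experiment cannot demonstrate.

In this enzyme, the deletion's hairpin defect comes from its final residue, the hinge arginine R2448. Restoring it while leaving the other 43 residues deleted gives roughly normal extension. Please include that add-back, a deletion confined to the disordered interior, and R2448A in otherwise intact protein. Compare the enzyme needed for equal hairpin conversion across a thousandfold titration. The two hinge-sparing deletions should be active and R2448A impaired, in which case the conclusion should name the arginine.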